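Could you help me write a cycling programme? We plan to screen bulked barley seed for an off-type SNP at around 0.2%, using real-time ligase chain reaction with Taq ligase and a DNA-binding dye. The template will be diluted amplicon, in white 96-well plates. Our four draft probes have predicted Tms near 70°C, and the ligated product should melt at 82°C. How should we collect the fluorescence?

You will need a hot pause in every cycle, to melt unligated probes while you read the product, and your enzyme will be active throughout it. Any measurement made on a live reaction is also an incubation. Working above a melting temperature makes pairing rare without abolishing it, and when products become templates, rare mistakes multiply.

Here the ligase would probably join probes that settle briefly on normal barley sequence or on each other. Pure seed would cross threshold earlier, and a lot with 0.2% off-types could pass as clean.

In dye-based LCR, the read hold appears to permit false ligation even 5–10°C above the probes' predicted Tms, and ten extra seconds can worsen detection and quantification limits about threefold. The evidence is narrow, so treat this as something to check in barley.

Shorten one probe on each strand to a Tm of 65–67°C, leaving its neighbour at 69–70°C. Start with 6 seconds of ligation at 54°C, and read near 75°C for the shortest time your cycler reliably allows, perhaps 15–30 seconds. At each candidate time, run frequency standards and about 25 pure-seed samples. Subtract three standard deviations from the pure samples' mean threshold cycle, convert that to a frequency on the standard curve, and keep the hold that gives the lowest limit.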